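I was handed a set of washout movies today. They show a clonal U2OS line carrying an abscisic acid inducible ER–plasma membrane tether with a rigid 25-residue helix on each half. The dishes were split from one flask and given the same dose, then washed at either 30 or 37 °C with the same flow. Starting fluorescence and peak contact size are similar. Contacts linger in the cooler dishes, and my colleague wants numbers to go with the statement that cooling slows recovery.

Before I credit the temperature, I should ask whether the groups differ in tether geometry. That would matter if one had a longer rigid spacer, since longer spacers give faster formation, larger contacts, slower dissolution and a higher residual, even with the same dimerizer. But every dish here carries the same construct. Spacer length cannot explain the difference, so I can make the straightforward comparison.

For the methods section, I will estimate the gap as the dimerizer's span plus 50 × 0.15 nm, or 7.5 nm of helix. That applies to both groups. Dose and flow already match. I will confirm expression cell by cell, since higher expression enlarges contacts, although the similar fluorescence is reassuring.

Next I will segment the plasma membrane partner, because bright bits of ER could pass for contacts in the other channel. I will run a top-hat filter, threshold by Otsu's method and discard intracellular puncta that predate the drug. Each frame then gives me area fraction, mean size and density.

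For the induction frames, my model of area fraction is A(t) = A₀ + ΔA(1 − exp(−k_on·t)), with A₀ as the resting level. For washout it is A(t) = P + (A_peak − P)exp(−k_off·t), with a free plateau P. I will tabulate both half-times as ln2/k, along with the residual fraction, (P − A₀)/(A_peak − A₀).

Washout half-times can be around an hour, so I need to see that the tails really flatten, and ask for longer movies if they do not. The imaging light does not activate this dimerizer. If any dish was dosed twice, I will check that it had returned to baseline first.

Then I will compare half-times across independent dishes. If the cooler ones are consistently longer, my colleague's statement stands as written.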